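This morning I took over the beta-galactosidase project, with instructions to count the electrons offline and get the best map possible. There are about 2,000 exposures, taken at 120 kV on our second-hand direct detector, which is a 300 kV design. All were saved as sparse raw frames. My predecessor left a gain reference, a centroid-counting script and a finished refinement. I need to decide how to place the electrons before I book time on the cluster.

I should spread each event of five or more pixels uniformly over its own footprint, at 1/N for each of N pixels, and leave sub-pixel centroids for the smaller ones. That means adding one branch to the script, after gain correction, thresholding and grouping.

Left unchanged, it could misplace something like a quarter of our electrons. Big events have a dim fringe, thought to be backscatter, that tugs the centroid away from the true arrival point. Taking the peak pixel would recover part of the loss, but a flat footprint does more by quieting their high-frequency noise.

I can't assume that behaviour seen on one detector model carries over. The inherited refinement gives me fixed particles and angles, so I'll make equal-count maps by event size and see where the half-map Fourier shell correlation (FSC) collapses. Then I'll compare old and new counting on all events through SNR = 2FSC/(1 − FSC).

My booking must also cover a complete rerun from motion correction, because cleaner images should align more accurately.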